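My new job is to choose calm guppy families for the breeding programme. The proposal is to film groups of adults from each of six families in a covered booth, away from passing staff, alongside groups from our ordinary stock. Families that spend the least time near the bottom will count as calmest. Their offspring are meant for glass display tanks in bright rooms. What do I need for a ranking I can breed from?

I need to know whether the ranking survives outside the booth. In adult zebrafish, nrxn2 mutants that hug the bottom in an open room can swim at ordinary depths when enclosed, while nrxn1 mutants gather at the surface when enclosed. Wild types look much the same either way. Guppy families might not respond like that, but if they do, I could breed from the worst bottom-huggers with no hint from my reference stock.

So I will film every family and the stock both in the booth and uncovered in the room, with one tank and one water level. Borrowing the zebrafish numbers as a start, I will use four groups of ten per family in each setting, with five minutes to settle and ten on a side-view camera. Half the groups will meet the booth first.

I will score all three thirds of the water column, or surface-crowding would earn top marks. Taking groups as replicates, I will compare each family's gap from stock across settings, with confidence intervals. My shortlist will contain only families that avoid both extremes in both places.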